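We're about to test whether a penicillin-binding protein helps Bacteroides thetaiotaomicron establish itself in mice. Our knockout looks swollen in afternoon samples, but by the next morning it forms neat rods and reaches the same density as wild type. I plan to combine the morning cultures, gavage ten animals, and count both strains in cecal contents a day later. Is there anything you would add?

Your knockout's swelling disappears by morning, so you would be dosing it when its weakness may be hidden. Growth in the mouse might resume too late to expose it. This effect is thinly documented, but your microscopy makes it worth checking.

Add a group receiving both strains in exponential phase, and confirm swelling in that dose. Match live counts and handling, including oxygen exposure. For every animal, calculate log[(knockout/wild type recovered) / (knockout/wild type plated from its dose)], then compare groups. Both must be near zero before you conclude that the protein contributes little.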